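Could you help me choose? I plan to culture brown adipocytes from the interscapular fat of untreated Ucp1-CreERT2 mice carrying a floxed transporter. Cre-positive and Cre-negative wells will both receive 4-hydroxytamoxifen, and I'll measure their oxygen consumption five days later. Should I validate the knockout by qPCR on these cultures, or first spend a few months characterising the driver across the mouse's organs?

You might worry that the drug itself alters respiration, but both genotypes receive it, so that is controlled.

You are also relying on one marker to decide which cells get altered, and markers often extend to populations that nobody checked. Beads meant to capture astrocytes from young mouse brain also collect myelin-lineage cells, probably through a shared surface antigen. In a living mouse, your driver can likewise recombine in a few choroid plexus cells, which qPCR on hypothalamus and striatum would miss.

For such a site to mislead you, though, it must be present and able to influence the measurement. You induce and measure in a dish of cells from brown fat, with no brain or other organ attached.

Take the first route. Harvest parallel wells on the assay day, run qPCR with a primer in the floxed exon, and compare genotypes as usual.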